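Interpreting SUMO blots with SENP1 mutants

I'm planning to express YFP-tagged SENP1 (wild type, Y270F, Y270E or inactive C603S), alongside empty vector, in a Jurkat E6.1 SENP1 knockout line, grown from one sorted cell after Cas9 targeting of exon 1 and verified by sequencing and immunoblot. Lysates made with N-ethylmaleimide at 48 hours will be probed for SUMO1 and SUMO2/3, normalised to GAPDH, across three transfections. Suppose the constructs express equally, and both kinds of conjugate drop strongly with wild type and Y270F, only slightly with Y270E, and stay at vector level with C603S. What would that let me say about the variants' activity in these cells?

SENP1 uses its catalytic cysteine, C603, to cut SUMO from modified proteins. N-ethylmaleimide inactivates SUMO proteases at lysis, so the conjugates on your blot reflect the balance of attachment and removal in the living cells. With equal expression, a larger drop relative to vector means more net deconjugation by that construct.

One might wonder whether a line grown from a single knockout cell has altered SENP2 or T cell receptor signalling, changing its conjugate levels. It could have, but all five constructs go into that same line, so any such change sets a shared baseline. To produce your ranking, it would have to differ between constructs. The strong drop with wild type shows that this background responds to restored SENP1, and the lack of a drop with C603S shows that the response needs its catalytic activity. The clone's history therefore doesn't undermine the comparison.

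You could say that wild-type SENP1 lowers both SUMO1 and SUMO2/3 conjugates in these cells, that Y270F retains activity comparable to wild type in this assay, and that Y270E is strongly impaired against both. If its slight drop is consistent across the three transfections, Y270E keeps some residual activity, whereas C603S has none detectable. Equal expression means that the defect is not a shortage of protein.

The Y270F result also shows that the tyrosine hydroxyl is dispensable for bulk deconjugation under these conditions, while a negatively charged glutamate there is poorly tolerated. That fits the idea that phosphorylation at Y270 inhibits SENP1, although the direct finding concerns the substitutions. A fair sentence for your results would be: “In reconstituted SENP1-knockout Jurkat cells, Y270E markedly reduced SENP1-dependent loss of SUMO1 and SUMO2/3 conjugates, whereas Y270F preserved it.”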